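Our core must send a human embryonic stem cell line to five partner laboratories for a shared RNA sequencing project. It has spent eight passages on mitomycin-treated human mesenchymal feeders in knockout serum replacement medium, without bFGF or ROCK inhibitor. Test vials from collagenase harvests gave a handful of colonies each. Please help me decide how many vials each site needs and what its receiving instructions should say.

Revisit what goes into the vials before allocating them. Preserving clumps is customary, but in this culture system a single-cell freeze tends to return more colonies.

Treat each PBS-rinsed well of a six-well plate with 1 ml of Accutase at 37°C for roughly nine minutes. Disperse gently, dilute with 4 ml of medium, strain and count. Pellet at 200 × g for five minutes and freeze in your DMSO medium, one well to a vial.

Support for this is limited, so thaw matched single-cell and collagenase vials in triplicate first. Around day 12, divide the mean number of undifferentiated, alkaline phosphatase-positive colonies by the vial fraction plated per well. Each site's allocation is its required colony number divided by that yield, rounded up, plus a reserve.

The instructions should say: "Thaw onto fresh human mesenchymal feeders. Add no bFGF at any point in recovery, because it reduces colony numbers. Verify karyotype and pluripotency markers before collecting RNA." Ship feeders too, since cells on mouse feeders need bFGF and may respond differently to this harvest.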